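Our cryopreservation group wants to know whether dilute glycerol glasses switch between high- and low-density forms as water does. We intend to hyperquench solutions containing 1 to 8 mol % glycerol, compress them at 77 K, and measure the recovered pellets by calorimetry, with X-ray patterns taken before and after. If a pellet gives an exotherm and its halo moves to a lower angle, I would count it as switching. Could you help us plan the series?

A compressed glass releases heat and shifts its halo as it expands, whether it switches form abruptly or gradually loses its densification. Your criterion would count both. Hyperquenched 5.8 mol % LiCl gives these water-like signals while apparently just relaxing, probably because it becomes mobile at almost the temperature where water transforms. That mimicry is established only for that composition and preparation, and laboratories' results differ, so check glycerol directly. A workable approach is to look for the concentration at which the dense glass loses its own, lower glass transition.

1. Add pure water to the series and treat it exactly like the solutions. It shows whether your preparation and calorimeter can reveal the transition.
2. Pressure-anneal every compressed pellet. One route is to warm to 175 K at 1.9 GPa, release to 0.15 GPa at 140 K, then quench to 77 K. You cannot infer relaxation from a step missing in an unannealed pellet.
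3. Heat at ambient pressure at 30 K/min. This first scan matters most. Water shows a glass transition near 120 K before its exotherm. See which solutions also have a separate, lower transition and which have only one large heat-capacity step.
4. Halt just after the exotherm to avoid crystallization, hold for 30 minutes at 128 K, cool and reheat. Expanded water has a weak transition at about 128–136 K. Compare each solution's two scans, and never judge by a large rescan step alone. Pressure-amorphized LiCl can have one and still be polyamorphic.
5. Warm matching pellets in the diffractometer, recording throughout. Look for either a jump with briefly coexisting halos or a continuous drift. Because overlap can disguise a jump, accept drift only where the calorimetry agrees.

Count a concentration as switching when its dense and expanded states have distinct glass transitions. Where the lower transition is gone and the halo drifts, score it as probable relaxation and call the product an expanded glass.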